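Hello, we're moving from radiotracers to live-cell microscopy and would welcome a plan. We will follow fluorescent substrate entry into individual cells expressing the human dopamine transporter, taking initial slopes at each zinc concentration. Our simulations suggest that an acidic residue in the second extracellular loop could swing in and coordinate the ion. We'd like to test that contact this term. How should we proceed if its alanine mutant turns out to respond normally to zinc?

Most people would next try lysine and cysteine, see the curves shift, and conclude that water had been standing in for the side chain in the alanine mutant. That reasoning is unsafe in this very protein. In cultured cells, both substitutions reduce high-affinity zinc potency severalfold at D206, which tolerates alanine and probably makes no contact with zinc. Long-range repulsion and a new thiol contact are possible causes. Watching uptake through a microscope does nothing to remove the ambiguity, and neither does a stable simulation.

1. Start with geometry, which matters most. Labs differ in their results, so measure your own candidate's distance to zinc in the zinc-bound cryo-EM structure. The ligands there are H193, H375, E396 and D191, while D206 is about 15 Å away. Roughly 2–2.5 Å supports contact even with a normal alanine curve. Although this is a single inhibitor-bound, outward-open state, trust it over a modelled loop.
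2. Establish that each construct reaches the plasma membrane and gives a usable slope without zinc.
3. Image wild type and H193K in the same sessions as your mutants. Lysine at that real ligand removes the resolvable high-affinity component, giving you a reference. Begin with 0–10 mM zinc chloride, applied 5 minutes before substrate.
4. Subtract the slope from cells with the transporter blocked, and divide by the corrected zero-zinc slope.
5. Fit one or two components to distinguish high-affinity inhibition from background. Keep the IC50 separate from maximal inhibition, and report it as potency, since it is not a binding constant.
6. After a silent alanine, try alanine elsewhere first, looking for a weakened or missing high-affinity component.

Unless your acidic residue is D191, expect step 1 to place it beyond bonding distance. In that case, leave its contact unassigned and book the microscope for alanine mutants of the closer residues, beginning with D191.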